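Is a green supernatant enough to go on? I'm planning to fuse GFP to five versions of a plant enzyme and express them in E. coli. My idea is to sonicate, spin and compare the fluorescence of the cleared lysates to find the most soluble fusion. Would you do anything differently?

Fluorescent proteins in E. coli can shine while mostly insoluble, and bench experience says that sonication can make them pass as soluble. Not every lab finds this, and yours are fusions, so test it. Divide a few cultures and a soluble control, sonicate one portion, extract the other with B-PER detergent, and centrifuge identically. Resuspend pellets to the supernatant volume, subtract background, and compare the percentage of total fluorescence in each supernatant. I'd make B-PER without sonication your default for a tentative shortlist, then verify your favorites by size-exclusion chromatography.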